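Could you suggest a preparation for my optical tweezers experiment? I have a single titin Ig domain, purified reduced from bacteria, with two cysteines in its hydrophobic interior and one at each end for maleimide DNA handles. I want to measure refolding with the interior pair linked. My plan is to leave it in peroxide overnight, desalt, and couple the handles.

Thiols inside a folded Ig domain can survive days of 0.3% peroxide largely unoxidized, so your tethers would probably lack the link. Add a copper catalyst. In buffer free of chelators and reductants, combine 1 mM CuCl₂ with 0.3% peroxide overnight, trying both 4 °C and room temperature. Then give 20 mM TCEP for 30–60 minutes on ice, which reopens the end cysteines but leaves a well-buried bond closed. Gel-filter before coupling handles. Few domains have been tested, so confirm that unfolding releases less length than in untreated protein.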